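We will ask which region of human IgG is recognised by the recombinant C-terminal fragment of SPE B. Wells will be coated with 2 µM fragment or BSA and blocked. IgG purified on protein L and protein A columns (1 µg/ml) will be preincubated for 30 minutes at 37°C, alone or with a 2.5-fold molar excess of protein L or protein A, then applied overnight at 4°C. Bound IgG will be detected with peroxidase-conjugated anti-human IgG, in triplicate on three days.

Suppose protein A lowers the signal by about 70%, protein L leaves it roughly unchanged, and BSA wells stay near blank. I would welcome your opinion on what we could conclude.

The IgG is at about 7 nM, so each competitor is at about 17 nM. Protein A binds the CH2–CH3 junction of Fc with nanomolar affinity, making substantial inhibition reasonable. The blank BSA wells argue against IgG simply sticking to blocked plastic.

Protein L might be too dilute to compete. However, purification on protein L has selected molecules that it can bind, and its four or five binding domains supply roughly five or six sites per light chain, with the benefit of avidity. Occupancy may be incomplete, but even half occupancy should visibly reduce binding that depended on that surface. The firmer limit is that protein L binds the kappa framework and leaves the antigen-binding site free. Its lack of effect cannot exclude every Fab contact, including a contribution from donors' antistreptococcal antibodies.

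Protein A also binds the Fab of VH3 antibodies. That interaction is generally weaker and involves only part of the IgG, so at 17 nM Fc should be the main target. It also normally leaves antigen binding intact. Fab blockade is thus an unlikely source of a 70% fall.

Finally, protein A could remain on captured IgG and hide it from the conjugate. It would have to mask most of the detectable epitopes, which is unlikely with an ordinary polyclonal anti-human IgG. Any capture of conjugate by spare protein A domains would instead raise the signal. Applying the same mixtures to wells coated with an anti-light-chain F(ab′)2 would check detection if the conjugate has narrow specificity.

The reasonable conclusion is that the fragment binds IgG mainly through Fc, probably at or near the protein A site. Steric competition does not establish identical contact residues, and the remaining 30% could reflect either incomplete competition or some Fab binding. Direct binding of purified Fc and Fab would refine the assignment.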